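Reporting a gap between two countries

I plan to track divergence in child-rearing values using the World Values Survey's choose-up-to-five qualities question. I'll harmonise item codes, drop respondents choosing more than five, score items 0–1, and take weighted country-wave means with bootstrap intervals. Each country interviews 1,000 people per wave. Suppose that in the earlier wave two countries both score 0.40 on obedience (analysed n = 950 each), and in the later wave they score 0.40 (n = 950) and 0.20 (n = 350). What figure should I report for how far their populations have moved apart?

The subtraction gives a gap growing from zero to 0.20, but I notice that the last mean rests on only 350 of 1,000 interviews. The other three samples lost 5%, while this one lost 65%, presumably through the more-than-five rule. That suggests the limit was not enforced in that survey, or that the items were asked or coded differently.

Could the remaining 350 still represent the country? Only if exclusion were nearly unrelated to choosing obedience. Yet people who tick many qualities are more likely to tick any given one, so I am probably keeping the sparing choosers and pushing the mean down. The usual survey weights won't repair that, and the bootstrap will just put an interval around the selected group's value.

How large would the difference need to be? Ignoring weights, 70 retained respondents chose obedience. For the full sample to score 0.40, another 330 of the excluded 650 must have chosen it, or about 51%. That is entirely plausible for people picking six or more from about eleven qualities, so the whole apparent divergence could come from the filter. With no assumptions about those excluded, the country's score lies anywhere from 0.07 to 0.72, whereas the samples losing 5% are confined to 0.38–0.43.

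Simply restoring everyone would not make the surveys comparable either, because unrestricted ticking inflates endorsement relative to a five-choice limit.

I would not report 0.20 as population divergence, and these figures establish neither its size nor its direction. I would check that survey's questionnaire, coding and distribution of choice counts, then compare the full-sample mean with one that scales each over-chooser's selections by five divided by their total, as a sensitivity analysis. If the limit was not applied, I would flag or omit that country-wave as non-comparable, describing 0.20 only as the gap among retained respondents.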